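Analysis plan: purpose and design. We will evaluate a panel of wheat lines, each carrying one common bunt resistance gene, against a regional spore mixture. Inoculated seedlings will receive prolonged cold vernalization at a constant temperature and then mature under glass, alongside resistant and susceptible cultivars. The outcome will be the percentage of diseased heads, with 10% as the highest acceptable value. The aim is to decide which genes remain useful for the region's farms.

Rationale. Greenhouse scores alone will not determine rejection. Several bunt genes that meet the cutoff outdoors exceed it after long cold and greenhouse growth, possibly because that regime favors infection and weakens them. Normal checks and well-correlated scores do not exclude this, so we will test whether it occurs with our materials.

Added field arm. Seed of the panel and a susceptible control will be coated from one spore batch at 0.75 g per 100 g. Field plots of about 140 plants will be sown locally in autumn in two randomized blocks, with similar numbers grown indoors. A head with any bunted spikelet will count as diseased.

Primary analysis. Provided the control is heavily diseased in both settings, each line will be classified as passing both, failing both, failing indoors only, or failing outdoors only. Correlation will be descriptive.

Decisions. Genes with matching verdicts will continue to be screened indoors, and field failures will be rejected. As an interim policy, genes failing only indoors will be retained alongside other effective genes and entered in a second field season.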